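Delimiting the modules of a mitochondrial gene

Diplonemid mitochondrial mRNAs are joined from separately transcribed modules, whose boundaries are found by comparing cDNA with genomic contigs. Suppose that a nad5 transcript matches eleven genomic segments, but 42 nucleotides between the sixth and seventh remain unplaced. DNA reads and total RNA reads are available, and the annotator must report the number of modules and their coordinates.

Before counting a twelfth module, test whether the sixth and seventh are longer than they appear. Substitution editing often clusters at module ends, where it terminates ordinary alignments. Good coverage and an open reading frame cannot distinguish this from a separate piece.

Extract about 60 genomic bases following match six and preceding match seven, in transcript orientation. Recode G as A and T as C in both DNA and cDNA, and continue each alignment without gaps. Then restore the bases. Differences should be genomic A to cDNA G, reflecting inosine, or genomic C to cDNA T. With equal base frequencies, L recoded bases match by chance with probability 0.5^L, so a four-base extension means little. Leftover junctional T runs may be appended uridines.

If the extensions fit, report eleven modules, listing edits and appended uridines separately and flagging ambiguous boundaries. Exclude genomic variants with DNA reads, and seek precursor reads linking the stretch to both module body and unprocessed flank. Otherwise, search all contigs and raw reads with equal tolerance, since real mini-modules remain possible.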